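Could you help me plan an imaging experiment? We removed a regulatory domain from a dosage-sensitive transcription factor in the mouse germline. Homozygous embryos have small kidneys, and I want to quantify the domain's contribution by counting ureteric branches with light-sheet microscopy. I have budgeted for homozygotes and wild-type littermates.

Start crossing deletion carriers with null carriers now, and image Δ/− and +/− embryos too. Such deletions can raise protein two- to threefold, so even small homozygous kidneys may be partly rescued.

First quantify nuclear staining in stage-matched cells, using an antibody whose epitope survives the deletion. Subtract the signal of null cells from every genotype, then divide by the corrected wild-type value. Base your main branching comparison on Δ/− or Δ/Δ, whichever comes nearer one. The +/− kidneys reveal the effect of copy loss alone. This reasoning rests on one blood cell factor, so let your measurements settle it.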